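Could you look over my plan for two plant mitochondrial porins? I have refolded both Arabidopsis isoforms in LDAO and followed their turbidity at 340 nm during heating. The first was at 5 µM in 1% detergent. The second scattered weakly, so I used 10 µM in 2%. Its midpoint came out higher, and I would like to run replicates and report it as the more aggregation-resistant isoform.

First rescan both at identical protein concentration, LDAO concentration and heating rate. Your samples share a detergent-to-protein ratio, but doubling both components can itself raise the midpoint. The added detergent apparently protects more than the added protein harms, even when micelles already far outnumber porins. Replicates would simply repeat that bias.

To choose the shared condition, run two series for each isoform. In one, keep LDAO at 1% and use 5, 10 and 25 µM protein. In the other, pair 2.5, 5, 10 and 20 µM with 0.5, 1, 2 and 4% LDAO. You need both because midpoints may fall along the first and climb along the second.

Check folding by circular dichroism and look for oligomers, then scan against detergent-matched blanks at several rates, including 1°C/min. Fit sigmoids and choose a low protein concentration with good folding, complete transitions and linear trends.

The evidence for these trends comes from a single barrel in LDAO, so let your own series establish the direction and size of the shift.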